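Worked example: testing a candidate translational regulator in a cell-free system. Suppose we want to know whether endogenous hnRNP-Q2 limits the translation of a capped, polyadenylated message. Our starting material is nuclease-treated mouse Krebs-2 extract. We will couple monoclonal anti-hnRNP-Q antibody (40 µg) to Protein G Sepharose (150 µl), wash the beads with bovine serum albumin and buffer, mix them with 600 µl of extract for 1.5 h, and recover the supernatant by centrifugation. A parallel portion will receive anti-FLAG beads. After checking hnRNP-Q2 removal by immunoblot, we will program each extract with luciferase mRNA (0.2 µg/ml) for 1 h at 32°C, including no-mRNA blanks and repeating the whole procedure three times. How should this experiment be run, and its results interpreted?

If hnRNP-Q2 holds translation back, taking it away should give us more luciferase from the same mRNA. Let's ask what else could change the light output.

First, the beads could dilute the extract or adsorb translation factors. With 150 µl of beads in 600 µl, dilution could reach roughly 20%, which matters in a concentration-sensitive system. But the anti-FLAG portion gets the same treatment, so this largely cancels if we match the antibody load and drain the beads equally.

Second, the antibody could remove related isoforms or binding partners. Nuclease treatment reduces RNA-bridged co-depletion, although direct partners may remain attached. Losing a general factor such as PABP would usually lower translation, so it is more likely to hide stimulation than to create it. Losing another repressor could mimic our effect, and adding back purified hnRNP-Q2 tests that.

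Third, more light could reflect better mRNA survival. A twofold gain would require substantial decay in the control, which is less likely for a capped, tailed message over one hour and is easy to check by measuring recovered RNA.

So we can run the depletion as planned, keeping it cold and aiming for roughly 90% removal against a dilution series of mock extract. We'll match salts, extract fraction and mRNA batch, confirm that output is still rising at one hour, subtract the blanks, and calculate the depleted-to-mock ratio for each preparation. A reproducible increase supports endogenous hnRNP-Q limiting this message's translation, and reversal by Q2 at its original concentration assigns the effect to that protein. No change after thorough depletion means it isn't detectably limiting under these conditions. A decrease suggests either a positive role or loss of a needed partner, which the same add-back would help distinguish.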